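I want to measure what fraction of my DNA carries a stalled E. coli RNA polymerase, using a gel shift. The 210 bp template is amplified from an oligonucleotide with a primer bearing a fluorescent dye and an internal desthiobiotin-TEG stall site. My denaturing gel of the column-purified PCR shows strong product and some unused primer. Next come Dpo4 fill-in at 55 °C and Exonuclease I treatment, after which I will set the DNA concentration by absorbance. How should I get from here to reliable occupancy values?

Gels like yours arise when PCR ends before using up its primers and the column retains some alongside the product. Those primers then enter the fill-in. At 55 °C, short matches between them are unstable, but at the 37 °C used for digestion they can pair, and Dpo4 remains active enough to extend them. Exonuclease I cannot digest the resulting double-stranded dimers, and you cannot assume it will reach the primers first.

Dimers that survive the final column would add to your absorbance, so you would have less template than you calculated. Labeled dimers could also be miscounted as unbound DNA. Prepare the template this way:

1. **Column-purify the moment the 55 °C incubation ends.** This matters most, because primers cannot be extended once polymerase and dNTPs are gone. Brief heating will not disable thermostable Dpo4. Skip this column only for batches with no primer detectable by denaturing PAGE with SYBR Gold.
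2. Supplement the eluate with ThermoPol buffer to 1X, and set aside an aliquot.
3. Digest the cooled sample with 0.5 µl of Thermolabile Exonuclease I per 100 µl for 4 minutes at 37 °C.
4. Keep it on ice while the block warms, then give it 1 minute at 80 °C.
5. Purify on a fresh column with two washes, eluting in 10 mM Tris-HCl, pH 8.0.
6. Run the aliquot beside the final DNA on native and denaturing gels. This advice comes from one laboratory's qualitative experience, so confirm that primers are gone and nothing new lies below the template. If an intermediate band appears, gel-purify or remake the batch, since extra exonuclease is unlikely to help.

Now measure absorbance and assemble your complexes. Calculate occupancy as shifted signal divided by the sum of shifted and free full-length signals. If you ever amplify from a plasmid, return to gel extraction, because Exonuclease I leaves plasmid intact.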